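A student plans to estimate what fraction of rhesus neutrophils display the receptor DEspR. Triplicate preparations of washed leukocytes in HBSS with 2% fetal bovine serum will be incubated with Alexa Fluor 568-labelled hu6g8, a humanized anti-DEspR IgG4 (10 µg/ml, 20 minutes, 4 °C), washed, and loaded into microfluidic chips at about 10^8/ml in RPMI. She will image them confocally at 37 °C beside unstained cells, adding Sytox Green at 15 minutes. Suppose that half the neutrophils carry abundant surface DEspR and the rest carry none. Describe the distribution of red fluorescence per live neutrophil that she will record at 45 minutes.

She will record two populations of roughly equal size. About half the live, Sytox-negative neutrophils will sit at or just above the autofluorescence of the unstained cells, and the rest will form a broad, clearly brighter peak.

The antibody, at roughly 67 nM, should label the receptor-rich cells well in 20 minutes. After warming, some bound antibody may move from the rim into intracellular spots, but Alexa Fluor 568 stays fluorescent in acidic compartments, so those cells will still be bright at 45 minutes.

Could the negative cells take up enough antibody by macropinocytosis to look positive too? That would require plenty of free antibody around warm cells. Here, labelling takes place at 4 °C, where uptake essentially stops, and unbound antibody is washed away before warming. Fc receptors should add little, because IgG4 binds weakly to the low-affinity types that predominate on resting neutrophils and largely washes off. Counting the bright cells should therefore give close to 50% in each replicate.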